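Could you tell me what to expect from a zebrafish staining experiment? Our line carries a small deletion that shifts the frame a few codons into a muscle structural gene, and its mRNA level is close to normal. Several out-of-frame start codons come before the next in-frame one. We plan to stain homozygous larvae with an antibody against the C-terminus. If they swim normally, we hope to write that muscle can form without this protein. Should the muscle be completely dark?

It may be dark, but do not count on it. In mouse genes whose mRNA survives, an early frameshift can leave a little real protein despite intervening out-of-frame start codons. This is known for Ki-67 in mouse intestine and fibroblasts. For your fish it is a risk to test, and no particular level can be predicted. Your downstream coding sequence is intact, and a later start, a noncanonical start or an alternative transcript might make use of it.

Stain the larvae as planned, leave any faint signal unresolved, and never subtract it as background. Omitting the primary antibody will not expose that antibody's cross-reactions, and finding no peptides by discovery mass spectrometry would not prove absence.

Your claim needs an independent allele lacking the whole coding region. Check its locus for rearrangements and confirm loss of transcript and protein, including in overexposed images of normally bright muscle. Then stain all three genotypes together. Mutant signal that matches the null is background, while a reproducible excess points to remaining protein. Write that muscle forms without the protein only if it forms in the verified null.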